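Any step that keeps some material and rejects the rest can also sort the things being measured. If they differ in how readily they are recovered, totals fall and the easily recovered kinds become overrepresented.

Marine biologists meet such losses when they pump seawater through a cartridge to remove large plankton. Even a cartridge rated at twenty times a bacterium's diameter can hold back a substantial share of the bacteria, probably by trapping them deep among its fibres.

Biochemists meet a more selective version in cells that build two types of protein-walled enzyme compartment. The established purification for either type can yield its enzyme activity with none detectable from the other. The explanation is unknown, so the cases share an outcome, though not necessarily a mechanism: what is collected misrepresents what went in.

**Worked case**

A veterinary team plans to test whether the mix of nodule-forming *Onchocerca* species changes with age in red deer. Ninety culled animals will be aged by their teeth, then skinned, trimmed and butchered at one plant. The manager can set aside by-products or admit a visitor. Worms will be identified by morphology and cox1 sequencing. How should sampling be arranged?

Collecting the spare hides is convenient, but it makes skinning a filter. Like the cartridge, the carcass retains part of the target, and as in the purification, the loss falls mainly on one kind. An age trend in that species could vanish altogether.

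Which species is affected has to be known from observation. *O. jakutensis* nodules adhere to the hide, whereas *O. flexuosa* nodules lie mostly in the back-muscle fascia and stay on the carcass. Hides cannot establish that *O. flexuosa* is uncommon at any age.

The team should therefore send someone to the skinning line and select deer regardless of visible nodules. Give jaw, hide and carcass one number. Search the inner hide, then the untrimmed fascia from shoulder blades to sacrum and the thighs. Record unavailable surfaces as unexamined, and compare age classes using animals inspected on both.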